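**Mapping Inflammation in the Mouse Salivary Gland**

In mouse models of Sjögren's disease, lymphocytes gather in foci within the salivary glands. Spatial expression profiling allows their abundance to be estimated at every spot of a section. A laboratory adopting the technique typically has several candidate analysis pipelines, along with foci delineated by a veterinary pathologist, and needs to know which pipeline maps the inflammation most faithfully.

Conventional scoring treats all undelineated tissue as uninflamed. Because whole foci can go unrecorded, this may rank the most sensitive pipeline last.

The disagreements therefore need review first. Combine every pipeline's high-scoring unmarked spots with equally many random spots and a sample from delineated foci. A second reader, masked to group and prediction, grades shuffled, spot-sized images on a three-level scale. Candidates that surpass random spots in a one-sided rank-sum test and resemble known foci indicate incomplete annotation. Withhold any ranking that changes when reviewed spots are corrected or disputed spots removed.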